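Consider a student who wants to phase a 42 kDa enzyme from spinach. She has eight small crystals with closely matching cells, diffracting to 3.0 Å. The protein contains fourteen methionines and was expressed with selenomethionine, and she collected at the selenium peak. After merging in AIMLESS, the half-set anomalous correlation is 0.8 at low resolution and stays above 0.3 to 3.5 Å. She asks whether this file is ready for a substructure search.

She should go straight to SHELXC and SHELXD with the file she has. Remerging with local scaling and anomalous weighting matters when many crystals carry only sulfur's signal of about 1%, small enough for residual scaling errors to hide. Her crystals contain selenium measured at its peak, which gives differences several times larger, and her correlations show that they have survived the merge. She can cut at about 3.5 Å, search for roughly fourteen sites per molecule, and confirm the best solution by density modification.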